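Galactose makes a short chain leave an anion-exchange column earlier, and glycerol-phosphate makes it leave later. According to today's reading, an enzyme adding both can leave the peak almost unmoved, so its products pass for starting material. Sharing a position evidently doesn't make molecules the same.

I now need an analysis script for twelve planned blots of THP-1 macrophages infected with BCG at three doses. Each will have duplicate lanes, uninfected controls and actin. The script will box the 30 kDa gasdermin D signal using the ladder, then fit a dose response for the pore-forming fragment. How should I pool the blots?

Before pooling, I must question a box defined by mobility, since it sums whatever travels there. Like the column peak, mine could contain a mixture under one name. There the product is missed, whereas here it would be overcounted, distorting my curve.

With mycobacteria, THP-1 cells can give a 30–32 kDa doublet. Two different antibodies detect both bands, yet only the upper matches the pore-forming fragment, and no ladder can establish that match. Every 12% Bis-Tris gel therefore needs a lane of differentiated THP-1 cells given LPS (100 ng/mL, four hours) and then nigericin (20 µM, 30 minutes). I'll anchor a narrow box to that lane's fragment, and pool only the co-migrating band's actin-normalised values, with blot as a blocking factor.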